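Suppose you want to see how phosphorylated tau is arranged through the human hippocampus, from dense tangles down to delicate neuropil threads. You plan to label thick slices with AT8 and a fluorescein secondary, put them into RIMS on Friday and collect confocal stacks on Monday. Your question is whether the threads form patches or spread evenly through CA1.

Now, if Monday's threads look weak, you'll probably blame the antibody or bleaching. But look at what the slice is sitting in. The iohexol in RIMS dims xanthene dyes, and fluorescein is one. Bright tangles could stay obvious while threads sink into the background.

Less iohexol leaves you more signal, so let other solutes supply part of the refractive index. OPTIClear does that with 32% iohexol, 25% 2,2′-thiodiethanol and 20% N-methylglucamine, all w/v in water, brought to pH 7–8 with hydrochloric acid. Give the tissue six hours or longer at 37 °C, and image in that solution. Your fluorescein will still need more laser power than in buffer.

Your weekend matters too. In human brain the two media start out looking alike. By day three, staining seems to hold up better in OPTIClear, though that's a qualitative judgement.

So scan spare slices in buffer, then in each medium, once equilibrated and again on Monday. Hold the settings fixed, and measure shallow and deep. If Monday's threads stand further above background in OPTIClear, switch. If RIMS matches it, stay.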